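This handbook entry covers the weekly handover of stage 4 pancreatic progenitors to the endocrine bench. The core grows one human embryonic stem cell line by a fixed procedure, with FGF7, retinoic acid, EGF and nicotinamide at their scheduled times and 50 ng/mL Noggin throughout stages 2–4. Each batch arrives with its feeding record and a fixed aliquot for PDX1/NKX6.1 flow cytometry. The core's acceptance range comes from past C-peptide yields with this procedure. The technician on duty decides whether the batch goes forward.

Release batches on their PDX1+/NKX6.1+ percentage. That figure can overstate usable progenitors when cells are patterned without BMP inhibition, because the double-positive population may then also express CDX2 and other intestinal genes. Such cultures need CDX2 measured inside the progenitor gate. Our procedure supplies Noggin across all three stages, so the ordinary two-marker check is appropriate.

1. Read the feeding record and confirm that the batch followed the procedure. The acceptance range applies only to cells made the same way as those used to establish it.

2. Stain the aliquot for PDX1 and NKX6.1, and stain definitive endoderm alongside it. Endoderm has not yet switched on these markers, so it shows where background ends.

3. Exclude debris and doublets, and apply compensation from single-stain controls. Two cells stuck together, or spillover between channels, can create a false double-positive event.

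4. Divide the number of PDX1+/NKX6.1+ cells by the number of intact single cells and multiply by 100. Both markers are required because PDX1 alone also appears in neighboring gut tissue.

5. Compare the result with the acceptance range. Hand over a passing batch on schedule, since the range is already tied to endocrine output for this line and recipe. If the result is low, check the staining controls and repeat the measurement before rejecting the batch, because poor permeabilization can weaken nuclear signals.

6. Log the percentage, and add the C-peptide+/NKX6.1+ yield when the endocrine bench reports it. Paired records keep the range current and reveal gradual drift in cells or reagents.

A routine batch that passes needs no additional marker panel or trial induction. A new line or an altered recipe falls outside this entry and must be qualified separately on its endocrine output.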